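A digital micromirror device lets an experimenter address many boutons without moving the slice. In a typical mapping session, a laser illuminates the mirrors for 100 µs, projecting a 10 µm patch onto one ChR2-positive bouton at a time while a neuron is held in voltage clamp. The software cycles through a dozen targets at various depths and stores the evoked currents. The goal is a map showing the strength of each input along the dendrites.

Give every target its own recruitment curve, and read its strength from the plateau. Raise pulse energy (power × duration) from below threshold, taking 80–100 trials per level and searching at least 10 ms after each flash. Plot failure rate, success amplitude, latency and jitter separately. Assign each bouton the lowest energy at which amplitude and failures have leveled off and timing is tight.

Dimming each patch until half the trials fail seems safer, but a weakly driven bouton may depolarize slowly and release only about one vesicle. Its successes then arrive late and irregularly, at roughly 40% of full size. A shared setting is also unreliable, since thresholds can differ twentyfold. The map could end up reflecting depth and opsin expression.

Let the small patch provide isolation. At the assigned energy, shift it in 2 µm steps and confirm that the current disappears within about one patch width.

Graded release has not appeared in every preparation, so compare threshold and plateau successes at your first few targets to see whether yours shows it.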